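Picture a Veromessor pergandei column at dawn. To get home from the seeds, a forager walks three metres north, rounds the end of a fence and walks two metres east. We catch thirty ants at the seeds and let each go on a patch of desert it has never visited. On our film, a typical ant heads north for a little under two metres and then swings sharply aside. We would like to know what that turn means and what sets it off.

Convention says she has started searching, and throws away the rest. But she may have switched to the eastward leg, which can happen without pheromone or familiar views. Isn't it too soon? No, expect such turns at roughly 40–80% of the way to the bend. You must judge by bearing.

First, survey each leg's inbound bearing, length and width. Give the bearing a tolerance of plus or minus arctan(half-width/length). Slide your map so that capture sits on release, and you have a fictive bend and nest.

Second, keep watching. Five minutes suits a route this size. Divide the path wherever she turns by over 60° and keeps to it for at least 20 cm, and read each heading from where that segment begins.

Third, and this matters most, test each successive segment across ants. Rayleigh's Z is nr², the ant count times the squared mean resultant length. Uniform headings fit search, though too few ants can conceal a direction.

Fourth, for a directed segment, hold its mean's 95% confidence interval against the bearings of both legs, the bend, the nest and the release point. Here east supports retracing, and south suggests backtracking. If nothing matches, call it unexplained.

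Fifth, might she be aiming straight home? Compute the nest's bearing from each turning point as atan2(eastward offset, northward offset), and compare it with the observed heading in a paired circular test. From 1.8 metres north, the nest lies at about 59°, while the leg runs at 90°. At the bend itself, you couldn't tell them apart.

Sixth, find the trigger. Before displacement, give some ants from the far end 20 seconds at the bend. Have others walk the outer leg's first half twice. If only the walkers switch, that implicates path-integration state.

The evidence is limited to a few colonies of this species, and multiple vector memories remain an inference. With three legs, don't expect each to be retraced. Test every segment.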